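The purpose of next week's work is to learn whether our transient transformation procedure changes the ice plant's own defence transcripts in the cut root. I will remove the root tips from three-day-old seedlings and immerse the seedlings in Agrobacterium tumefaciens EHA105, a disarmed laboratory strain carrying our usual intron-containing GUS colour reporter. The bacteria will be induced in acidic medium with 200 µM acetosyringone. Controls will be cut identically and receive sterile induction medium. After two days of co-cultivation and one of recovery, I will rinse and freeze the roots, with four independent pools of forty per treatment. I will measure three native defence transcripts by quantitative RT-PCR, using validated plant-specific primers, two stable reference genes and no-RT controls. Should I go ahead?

Agrobacterium delivery was worked out largely in plants such as tobacco and Arabidopsis, and ice plant roots may take up the DNA less readily. That would matter if we needed uniform reporter expression, since a few transformed cells could be lost among many untransformed ones. But our question is what the procedure does to the root, and plant cells can sense bacteria without receiving any DNA. Even patchy transformation would leave us with a fair measurement of the average response.

Cutting induces defence genes, and acidic medium and acetosyringone could affect them as well. Both groups receive the same cut and the same medium, however, so the difference between them reflects adding the reporter-carrying bacteria to a wounded root. That includes any interaction with wounding, which is part of the procedure as we use it. We cannot separate bacterial recognition from DNA transfer or GUS expression, but our aim does not require that.

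The treated roots will also carry bacteria that rinsing leaves behind, so equal amounts of total RNA may contain less plant RNA. This dilutes the targets and the two plant reference genes by the same factor, which cancels in the ratio. Plant-specific primers keep bacterial templates from being counted, and the no-RT controls would reveal contaminating DNA. The reporter itself does not enter the measurement, because we are reading native transcripts.

As for sampling, an early burst of defence expression could have faded by the third day. Our result will therefore describe roots after recovery, which is the state in which the procedure leaves them. Pooling forty roots smooths out differences among seedlings and cuts, while four independent pools per treatment provide real replication, with a reasonable chance of detecting substantial changes in three chosen transcripts.

We can be fairly confident that this comparison answers the question being asked, and none of these concerns calls for a change. We should go ahead next week as planned.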